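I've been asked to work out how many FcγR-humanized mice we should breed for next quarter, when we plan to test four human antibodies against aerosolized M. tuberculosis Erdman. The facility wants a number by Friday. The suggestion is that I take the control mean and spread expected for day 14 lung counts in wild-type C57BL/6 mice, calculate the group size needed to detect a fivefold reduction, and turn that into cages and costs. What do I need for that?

Those control figures belong to the wrong mice. Shared background or not, untreated humanized animals run below wild-type in lung burden at two weeks, catching up by four. Borrowing that baseline could overstate my room to detect protection and leave me short of animals.

Day 21 works for humanized lungs, with about 18 colony-forming units inhaled and 50 μg of antibody intraperitoneally on days −1 and +10. I'll budget for that schedule, send a provisional number on Friday, and set final group sizes from untreated humanized counts at day 21.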